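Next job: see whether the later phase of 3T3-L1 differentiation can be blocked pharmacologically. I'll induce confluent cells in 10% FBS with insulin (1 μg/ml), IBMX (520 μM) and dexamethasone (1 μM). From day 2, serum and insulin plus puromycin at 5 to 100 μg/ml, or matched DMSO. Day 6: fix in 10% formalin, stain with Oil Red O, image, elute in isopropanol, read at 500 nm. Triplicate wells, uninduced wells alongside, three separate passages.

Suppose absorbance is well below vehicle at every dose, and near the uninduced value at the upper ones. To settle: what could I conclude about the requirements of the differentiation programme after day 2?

I could conclude essentially nothing specific about the differentiation programme, because the likeliest explanation is that the cells are dead.

Could the lost stain simply reflect lost cells? For that to matter, the doses would have to be toxic within the treatment period, and they are. Puromycin terminates translation prematurely, and roughly 1 to 3 μg/ml is enough to kill non-resistant 3T3-L1 cells over a few days of selection. My lowest dose is above that, my highest is dozens of times higher, and exposure lasts four days. Confluence might delay death at the low end, but I expect damaged monolayers there and nearly bare plastic at the top.

Eluted Oil Red O measures total retained dye per well, so an empty well and a healthy undifferentiated well both read low. Matched DMSO and three passages would only make the toxicity reproducible. Even in survivors, poor lipid storage during general translation inhibition would say little about adipogenesis in particular.

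I'll check the images for cell loss before eluting, but the experiment needs redesigning. A selective inhibitor, such as the PPARγ antagonist GW9662, would test a defined requirement after day 2. I'll measure nuclear counts and viability in parallel wells, use only doses that preserve both, and check Fabp4 and adiponectin expression. Less lipid per living cell with lower marker expression would then support a block in differentiation.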